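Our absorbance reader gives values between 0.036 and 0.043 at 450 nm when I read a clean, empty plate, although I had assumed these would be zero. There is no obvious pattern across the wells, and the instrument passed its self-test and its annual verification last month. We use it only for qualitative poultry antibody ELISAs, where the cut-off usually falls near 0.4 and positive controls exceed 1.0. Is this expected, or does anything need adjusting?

Those readings are expected, and nothing needs adjusting. An empty polystyrene plate normally reads around 0.04 at 450 nm because the plastic reflects and scatters a little light, which the reader records as absorbance. A spread of 0.007 with no pattern is also normal, and fits with the passed self-test and verification.

Your controls and samples sit in the same plastic, so they share this small offset. It cancels out in calculations that subtract the negative control, and is otherwise allowed for in the kit's validated method. Subtract a blank or use a reference wavelength only if the instructions call for it, since an extra correction could shift borderline results.

You can carry on testing as usual, accepting each plate when its controls meet the kit's validity criteria.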